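Dear student,

A microscopist naturally assumes that a steady average means a steady protein. Yet in fly follicle cells, myosin phosphatase pulses toward one spot while draining from nearby. Outline the cell's whole base and these movements cancel. Measure only the spot and the rhythm appears.

Pain researchers can similarly lose an effect by averaging. In one test, sparse evidence suggests that male mice learn to avoid paw stimulation while females don't, and nobody knows why. A painkiller then has nothing to reduce in half the animals, and looks weak overall.

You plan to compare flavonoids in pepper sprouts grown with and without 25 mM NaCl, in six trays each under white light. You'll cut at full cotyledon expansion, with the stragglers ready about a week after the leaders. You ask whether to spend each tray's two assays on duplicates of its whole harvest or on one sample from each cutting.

The whole harvest is your cell outline, or your mixed group of mice. Should only the leaders respond, the stragglers would dilute the change, and your duplicates would agree nicely on an understatement.

I can only suspect this in pepper. In melon, however, early and late sprouts at an identical stage can be further apart chemically than salted and control sprouts, and can respond differently to salt. So assay each cutting. Set your windows with about 200 trial seeds, collect 0.1 g dry per cutting per tray, and note each cutting's share of the mass. Make cutting a factor, test its interaction with salt while treating tray as random, and judge salt separately among leaders and stragglers.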